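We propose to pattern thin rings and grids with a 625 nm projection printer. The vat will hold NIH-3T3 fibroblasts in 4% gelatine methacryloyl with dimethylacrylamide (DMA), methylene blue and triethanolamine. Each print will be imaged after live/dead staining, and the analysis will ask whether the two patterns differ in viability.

The usual approach is to print successively from one room-temperature vat, which leaves cells soaking in toxic DMA and confounds pattern with waiting time. At 4% DMA, curing at room temperature also costs about half the day-two viability achievable in the cold.

We will therefore hold the vat and platform at 4 °C, use 2% DMA, and add cells to fresh ink just before each run. Both patterns will be printed together. The exposure must yield cell-free prints that last an hour at 37 °C, since cold alone can set the ink.

Most DMA remains after a brief cure, so prints will receive a precautionary ten-minute cold wash before warming. Chilling stiffens some formulations, so its duration will be fixed and stiffness measured against room-temperature controls.

Viability will be scored on days one and seven to capture delayed death and recovery. We will calculate the ring-minus-grid difference within each run, and favour one pattern only if the confidence interval for the mean difference excludes zero.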